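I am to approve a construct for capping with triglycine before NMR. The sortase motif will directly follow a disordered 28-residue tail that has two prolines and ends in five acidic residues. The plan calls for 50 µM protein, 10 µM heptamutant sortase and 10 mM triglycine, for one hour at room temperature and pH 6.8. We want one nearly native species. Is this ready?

The design assumes that a site the enzyme can reach is a site it will process quickly. But recognition also depends on the residues next door, however mobile the chain. Mine are five acids, which possibly keep the motif's leucine from settling into its pocket. After an hour I would probably have plenty of unreacted protein, and I might mistake its extra peaks for a second conformation.

So it needs changing. An acidic cluster against the motif can slow ligation even in a floppy tail. Ten residues of glycine and serine should finish the job in 30 minutes, but I care more about native sequence. I'll insert one glycine before the motif, keep the usual one after it, and allow four hours, expecting over 90% conversion. First I'll follow a small reaction by intact mass every half hour to see where product levels off.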